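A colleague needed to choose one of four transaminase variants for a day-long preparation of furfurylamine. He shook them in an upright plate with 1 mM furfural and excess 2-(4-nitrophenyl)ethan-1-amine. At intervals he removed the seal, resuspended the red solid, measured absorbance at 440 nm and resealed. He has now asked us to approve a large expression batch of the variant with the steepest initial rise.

The choice should wait, because those opaque suspensions carry errors of unknown size and direction. Repeat the assay under clear adhesive film, shaking with the film underneath and wetted, so the solid gathers on it in a transparent layer. Take the baseline and each 440 nm reading with the plate upright and still sealed, inverting between readings. Peeling off the film would erase the accumulated signal.

Calibrate against fully reacted pyruvate standards treated likewise, then choose from the complete curves. The fastest starter may inactivate early and deliver less product.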